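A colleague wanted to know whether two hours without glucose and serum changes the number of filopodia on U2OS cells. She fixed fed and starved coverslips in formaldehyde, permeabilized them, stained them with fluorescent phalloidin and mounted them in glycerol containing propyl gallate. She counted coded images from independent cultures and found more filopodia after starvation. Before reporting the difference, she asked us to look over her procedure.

Her comparison is sound. The ingredient worth a moment's thought is propyl gallate, because at 20 µM it increases filopodia on living, starved U2OS cells. It probably acts like superoxide dismutase, converting superoxide outside the cells into the H₂O₂ that signals them to protrude. Had it been present during starvation, it could have inflated her difference. Sorting that out would involve removing H₂O₂ with catalase, giving H₂O₂ to fed cells, and seeing whether catalase cancelled the extra filopodia.

Her cells, however, first met the compound after they had been fixed and permeabilized. Dead cells cannot answer a peroxide signal by building protrusions, so the additive simply slows the fading of the stain. She has no reason to change the mountant or add peroxide controls for this question.

She should calculate mean filopodia per cell for each condition in each independent experiment, subtract fed from starved, and report the average difference with its confidence interval. She can describe it as the effect of withdrawing glucose and serum together.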